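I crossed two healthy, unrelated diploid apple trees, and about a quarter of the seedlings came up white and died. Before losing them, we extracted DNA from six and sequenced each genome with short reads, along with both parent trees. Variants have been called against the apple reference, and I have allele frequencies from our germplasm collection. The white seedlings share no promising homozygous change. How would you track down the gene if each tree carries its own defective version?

Start from what the six white seedlings have in common. Search the whole annotation, beyond the pigment genes, for genes with at least two rare heterozygous coding or splice-region variants present in all six. Next, record which tree has a call for each variant. Pairs split between the trees rank first, but a variant credited to neither tree stays in play.

It is tempting to insist on one call from each tree at the outset. However, callers can report a real carrier as reference, particularly around simple repeats, and your gene would then vanish before you saw it.

For each variant without a source, inspect parent and seedling reads side by side, even where the genotypes look confident. Check allele counts, coverage, both strands and nearby indels. Matching alternate reads in a tree support transmission, too few reads leave it undecided, and the same pattern across unrelated accessions suggests an artifact. Discard pairs only when the reads contradict the inheritance, then Sanger sequence the remainder in trees and seedlings.

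Experience with this approach is limited, so compare your list with the strict one and explain each difference. Search for deletions separately.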